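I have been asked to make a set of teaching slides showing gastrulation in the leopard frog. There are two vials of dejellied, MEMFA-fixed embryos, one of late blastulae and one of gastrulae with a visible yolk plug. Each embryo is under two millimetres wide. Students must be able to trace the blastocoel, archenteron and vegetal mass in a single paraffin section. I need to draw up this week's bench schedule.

My first thought was a half-hour clearing, to avoid hardening such small things in xylene. But most of what I will be cutting is yolk. In similarly yolky Xenopus stages, overnight xylene is reported to give better sections. Perhaps alcohol lingers in the packed yolk and blocks the wax, in which case a quick clearing would cause the very crumbling I hoped to prevent.

I will start 24 hours of 70% ethanol on Monday afternoon. On Tuesday, the embryos get absolute ethanol and then absolute isopropanol, for an hour apiece. **They go into pure xylene at 6 pm and come out at 8 am**, within the working range of 12–16 hours. One hour in 65°C paraffin follows, then embedding and cutting at 8–10 μm.

The advice is only qualitative, and I am borrowing it for another species. I will therefore begin with spares, clearing half briefly and half overnight with everything else identical. The share of intact sections per embryo will tell me which schedule the class set gets.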